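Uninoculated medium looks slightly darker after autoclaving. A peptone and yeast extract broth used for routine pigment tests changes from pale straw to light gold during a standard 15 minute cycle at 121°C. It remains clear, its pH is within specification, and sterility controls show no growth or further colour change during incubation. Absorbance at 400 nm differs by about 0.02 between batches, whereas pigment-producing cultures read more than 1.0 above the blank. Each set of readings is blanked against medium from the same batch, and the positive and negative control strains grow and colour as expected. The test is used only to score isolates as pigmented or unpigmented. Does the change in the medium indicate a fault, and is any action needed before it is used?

No, the change does not indicate a fault, and the medium can be used as it is. A shift from pale straw to light gold is normal when peptone and yeast extract broths are autoclaved. It comes mainly from mild Maillard browning, in which amino groups react with the small amounts of sugar in the ingredients during heating.

The checks already made cover what matters. The broth is clear, its pH is in specification, and the sterility controls neither grow nor darken, so the medium is not producing colour that could be mistaken for a positive. The control strains show that it still supports growth and pigment formation. The 0.02 difference between batches is at most about 2% of a positive signal, and blanking against the same batch removes it anyway, so it cannot affect a pigmented or unpigmented score.

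Keep the same cycle and controls. It is worth recording "clear, light gold after autoclaving" as the expected appearance in the preparation sheet, so that the next person doesn't query or discard a good batch. For consistent colour, use similar bottle volumes and unload the autoclave once it is safe to do so, since prolonged holding at high temperature deepens the browning.

A future batch would only need investigating if it came out distinctly brown or cloudy, fell outside the pH range, or gave the wrong result with a control strain. In that case, check the cycle record for overheating or a repeat run, and make a fresh batch.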